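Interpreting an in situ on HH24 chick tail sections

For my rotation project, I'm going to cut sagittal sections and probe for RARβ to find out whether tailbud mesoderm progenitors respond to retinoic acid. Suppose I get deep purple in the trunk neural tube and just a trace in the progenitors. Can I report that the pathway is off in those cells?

Judging the pathway by RARβ is standard, but it misleads here: the late chick tailbud stains faintly for that gene even though retinoic acid signalling is active. Your purple neural tube would only confirm a working probe.

Hybridise neighbouring sections for Crabp2. It is also a retinoic acid target, it shows up clearly in the tailbud, and its staining decreases in most specimens when receptors or synthesis are blocked. Read it for location, without inferring concentration. Expect your progenitors to be positive, and base your report on those slides.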